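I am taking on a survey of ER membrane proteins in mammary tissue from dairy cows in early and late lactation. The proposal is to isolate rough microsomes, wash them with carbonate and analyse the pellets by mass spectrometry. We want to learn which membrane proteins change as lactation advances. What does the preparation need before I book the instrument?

A pellet's protein list comes from everything that sediments, including any contents that failed to escape. In lactating rat mammary organelles, carbonate leaves a trace of luminal β-casein that can follow membranes even through flotation. I don't know whether cow microsomes do this, so I'll look.

At both stages, I'll blot washed carbonate pellets and unextracted microsomes for calnexin, protein disulfide isomerase and β-casein. I want calnexin retained and both of the others gone.

My fallback, borrowed from rat and still needing validation in cow, is 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. I'd use 250 µl per 100 µg of protein for 30 minutes at 4°C with protease inhibitors. After an hour at 110,000 g, I'd wash the membranes, float them through sucrose and demand the same marker pattern.

The blot comes before the booking. If carbonate passes I'll keep it, and otherwise I'll pilot the fallback.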